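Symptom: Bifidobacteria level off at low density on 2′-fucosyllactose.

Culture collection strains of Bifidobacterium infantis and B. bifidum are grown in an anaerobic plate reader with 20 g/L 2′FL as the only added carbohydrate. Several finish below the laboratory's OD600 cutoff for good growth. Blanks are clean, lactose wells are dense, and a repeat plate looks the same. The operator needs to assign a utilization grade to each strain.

Entering "weak" now could mislabel a good grower. At 20 g/L (2%), a strain may be past its best concentration and lose approaching half its yield. Repeating the same plate simply repeats that bias.

To resolve it, work through these steps:

1. Prepare 2, 4, 6, 8, 10, 15 and 20 g/L 2′FL without changing medium strength or inoculum. Include a known utilizer, lactose wells and sugar-free wells.
2. Log biological triplicates for roughly 72 hours to catch any second rise.
3. Graph final OD, minus the blank, against concentration, and verify each maximum in a separate run.
4. Report the maximum, the screening OD, both concentrations, any revised grade and the fraction missed: 1 − (screening OD / maximum OD).
5. Run future plates near the maximum and at one additional level.

Do not record acidification as the cause without evidence, since a simple acid limit predicts a level yield as sugar rises. Falling yield has only narrow support and no established mechanism, so check each strain instead of scaling up its old reading.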